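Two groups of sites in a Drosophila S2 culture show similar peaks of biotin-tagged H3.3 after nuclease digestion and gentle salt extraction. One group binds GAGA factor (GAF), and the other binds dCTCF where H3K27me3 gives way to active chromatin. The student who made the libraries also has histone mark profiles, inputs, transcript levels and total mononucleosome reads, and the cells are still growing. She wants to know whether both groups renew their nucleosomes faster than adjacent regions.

Consider a position whose nucleosome is replaced at rate k, with each newcomer carrying H3.3 with probability p. In the simplest model, ignoring replication, the H3.3 fraction f obeys df/dt = k(p − f). At steady state f = p, and the rate has dropped out. Replication adds canonical H3, which faster exchange replaces sooner, helping H3.3 to track turnover in general. Still, a slow position with high p could hold more H3.3 than a fast one with low p.

That explanation is untested, but the mismatch occurs. At dCTCF-bound transitions, low-salt H3.3 is high where turnover is below that of neighboring chromatin. At GAF sites, both are high. Her similar peaks may thus hide opposite behaviors.

She needs a signal that retains k. After a brief metabolic pulse of length t, as in CATCH-IT, new-histone signal is approximately proportional to occupancy × k × t. The procedure follows from this.

First, narrow features survive averaging only when aligned. She should bin input-normalized H3K27me3 every 200 bp and evaluate T = (L − R)/√min(L, R), with L and R the means on either side, floored above zero. Flanks of 4 kb identify candidates exceeding a cutoff from randomly resampled bins, and the greatest |T(4 kb) × T(600 bp)| fixes each position.

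Second, the features are asymmetric, so she should orient every transition alike, verifying the active side by marks and transcripts.

Third, classes differ, so she should split transitions by proteins bound within 1 kb and keep non-boundary sites separate.

Fourth, she should overlay H3.3, pulse signal and nucleosome density, reading the direction from pulse signal at the H3.3 summit versus its flanks. GAF provides the positive control.

Finally, occupancy multiplies the signal, so a dip implies lower k only if it remains after allowing for nucleosome depletion.

Until then, her boundary peak establishes enrichment only. Slower renewal is the likely direction, but it rests on one cell line's averages and cannot be assigned to individual sites.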